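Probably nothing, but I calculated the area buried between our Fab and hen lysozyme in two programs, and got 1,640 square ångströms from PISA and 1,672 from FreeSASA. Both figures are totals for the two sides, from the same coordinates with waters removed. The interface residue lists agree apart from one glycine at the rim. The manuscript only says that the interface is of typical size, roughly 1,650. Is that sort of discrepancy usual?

Yes, that's entirely usual. The difference is 32 Å², or about 2%, and programs routinely differ that much because they use slightly different atomic radii and numerical methods. A rim glycine that is barely buried can easily make one list and miss the other.

Both results support "roughly 1,650", which is typical for an antibody bound to a protein, so the sentence can stand. Just name one program and its version in the methods, and say that the figure is the total for both sides, since PISA's own "interface area" is half that total.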